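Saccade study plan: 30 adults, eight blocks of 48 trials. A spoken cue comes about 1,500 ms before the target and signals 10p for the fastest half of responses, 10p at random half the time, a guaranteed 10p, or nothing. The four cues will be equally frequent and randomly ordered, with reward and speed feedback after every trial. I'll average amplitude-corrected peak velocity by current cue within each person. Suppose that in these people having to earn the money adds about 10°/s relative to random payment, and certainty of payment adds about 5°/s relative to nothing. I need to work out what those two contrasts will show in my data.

Let's imagine that we finish with clean recordings and the wrong contrasts, then work backwards. One thing that averaging by current cue hides is the previous trial. Winning 10p, or being told that we were slow, could change the next saccade.

To bias a contrast, though, that history must differ between the current cues. With random ordering, performance and random-payment trials follow the same mix of wins, losses and feedback, as do guaranteed and unpaid trials. Suppose a win adds a generous 10°/s to the next movement. It raises all four means about equally and cancels when we subtract. Shuffling fixed numbers within 48-trial blocks makes repeats slightly less likely, but that imbalance is only about two percentage points, worth roughly 0.2°/s at most in this example. Carryover therefore mainly adds noise, and fatigue is balanced in the same way.

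Could the amplitude correction remove the effect instead? It would if we fitted and subtracted a separate curve for each cue, intercept included. An ordinary common curve within each person preserves velocity differences at matched amplitude. It could absorb a little if the cues shifted amplitude strongly, but such shifts are normally small beside the trial-to-trial spread.

Now we can size the noise. We have 96 trials per cue per person. Assuming a rough residual standard deviation of 35°/s, each person's contrast has a standard error near 5°/s, which falls to about 1°/s across 30 people. Exclusions and real individual differences will widen that somewhat.

We should therefore see about +10°/s for performance-based minus random payment, and about +5°/s for guaranteed payment minus nothing, each give or take roughly 1–2°/s. The first compares cues with the same nominal expected payoff of 5p, while the second captures the effect of a sure 10p. Averaging by current cue should recover both as planned.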